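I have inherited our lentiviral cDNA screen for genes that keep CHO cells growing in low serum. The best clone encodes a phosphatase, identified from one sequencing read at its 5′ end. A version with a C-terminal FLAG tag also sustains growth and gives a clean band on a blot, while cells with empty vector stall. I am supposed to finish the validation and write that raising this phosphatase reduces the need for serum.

I should sequence both insert–vector junctions and test the full-length, untagged phosphatase before writing that sentence. A cDNA clone that lacks its stop codon is translated into the vector and acquires a foreign tail. FLAG is a foreign tail too, so our two successes could share an altered C terminus. Neither the blot nor the empty vector addresses that.

I will check for the native start and stop, translate any fusion to its first stop, and note the residues lost and gained. Then I will express the intact coding sequence from the same vector and grow those cells alongside the library, FLAG and empty-vector lines in one batch of medium.

Comparable growth would support the dosage claim. If the intact gene fails, I will keep the hit, rebuild the exact library variant, and try an unrelated tail, holding the promoter and 3′ UTR constant. Rescue by both would point to the changed end.

Even if the library clone has its own stop, the FLAG version needs an untagged comparison. For now, I can say only that the constructs we tested are sufficient.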